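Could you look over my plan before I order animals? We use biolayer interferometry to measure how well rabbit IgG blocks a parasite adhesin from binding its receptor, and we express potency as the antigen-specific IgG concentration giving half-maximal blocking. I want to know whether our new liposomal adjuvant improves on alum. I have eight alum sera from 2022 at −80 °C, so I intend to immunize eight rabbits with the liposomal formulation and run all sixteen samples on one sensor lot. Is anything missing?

Add a fresh alum group. Randomize one batch of rabbits among liposomes, your original alum regimen and negative controls, then immunize and bleed them together. Compare adjuvants only within that batch.

Identically vaccinated cohorts can differ two- to threefold in potency per microgram of specific IgG, and sharing sensors cannot correct that. The evidence is limited and comes from growth assays, so check your own system. Rerun the 2022 sera separately. Changed values suggest drift or storage damage, while stable values that differ from fresh alum suggest a cohort or vaccine-lot effect.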